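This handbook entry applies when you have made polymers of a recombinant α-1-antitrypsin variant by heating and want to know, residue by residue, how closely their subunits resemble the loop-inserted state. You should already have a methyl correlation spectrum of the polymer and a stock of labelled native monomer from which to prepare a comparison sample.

1. **Cleave the monomer at P1–P1′ with chymotrypsin.** This preserves the whole inserting strand. Glu-C gives more product, but its P5–P4 cut shortens the strand by four residues, producing shifts of up to about 0.3 ppm near the base of sheet A that mimic polymer features.
2. Set aside ample protein and test a small portion, because much becomes covalent complex and enzyme activity varies.
3. Incubate one mole of bovine chymotrypsin per 1.5 moles of antitrypsin overnight at 37 °C. Add a serine protease inhibitor cocktail to stop further cutting.
4. Remove complex and intact monomer by anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl), since both contaminate the spectrum. Check purity by SDS-PAGE and the site by mass spectrometry.
5. Acquire both samples in one buffer at 328 K, because matched conditions prevent spurious shifts and warmth narrows polymer lines.
6. Plot Δδ = √[ΔδH² + (ΔδC/4)²] on the structure to locate differences. Report agreement as evidence of subunit conformation, since it addresses linkage only indirectly.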